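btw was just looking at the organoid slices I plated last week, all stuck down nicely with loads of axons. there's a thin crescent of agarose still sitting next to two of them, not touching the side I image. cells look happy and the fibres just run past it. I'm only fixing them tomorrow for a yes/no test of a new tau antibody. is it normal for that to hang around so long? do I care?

Yes, it's normal, and no, you don't need to care. Mammalian cells don't digest agarose, and even the low-melting kind stays solid at 37 °C once set, so it can sit there for as long as the culture lasts. It mainly causes trouble when it keeps a slice off the glass or blocks outgrowth, and yours are attached with plenty of axons.

Leave it where it is, since picking it off could tear the fibres or lift the slice. It may float away during the washes or hold a little background fluorescence, but neither will affect a yes/no read on the other side.

For tomorrow, your usual staining protocol should do:

1. Fix in 4% PFA for about 20 to 30 minutes at room temperature, which is plenty for the outgrowth. Add and remove everything slowly at the wall, and keep the slices wet, because axons peel off easily.
2. Include a no-primary control and, if you have one from a different host species, a TUJ1 or neurofilament co-stain. The two slices with agarose are as good as any for either.
3. Judge the antibody on the fibres outside the slice, where penetration and autofluorescence are less of a problem.

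If the axons light up with the co-stain but not for tau, check the epitope before writing the antibody off. Organoid neurons mostly make fetal 0N3R tau, so an antibody specific for 4R or pathological tau could be negative and still work perfectly well.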